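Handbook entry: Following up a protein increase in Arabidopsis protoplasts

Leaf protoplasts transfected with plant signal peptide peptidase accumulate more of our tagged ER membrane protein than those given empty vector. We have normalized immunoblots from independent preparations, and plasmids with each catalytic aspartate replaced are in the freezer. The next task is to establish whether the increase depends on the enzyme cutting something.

1. Make a PAL-motif mutant to run beside vector, wild type and both aspartate mutants. The aspartates may also hold and shelter an uncut partner, so replacing either can make sheltering look like proteolysis.
2. Assay every construct on a known substrate. Keep a PAL substitution with normal expression and localization but no detectable cleavage, since leftover activity would spoil the comparison.
3. Calculate R = (mutant − vector)/(wild type − vector) from normalized target levels. Give its confidence interval, because a nonsignificant difference does not show equivalence.
4. Co-immunoprecipitate, correcting for target recovered, since scarcity can resemble weak binding. Include a related ER protease to check specificity.
5. Judge the mutants together. Any inactive mutant with R near one makes cutting unnecessary. If only PAL keeps both effect and binding, favor protective binding. If all lose the effect yet bind, favor proteolysis. If none binds or raises the target, leave the question open.
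6. Measure mRNA and ideally turnover, because faster synthesis also raises levels.

The precedent is one mammalian pair, so let step 4 tell you whether your plant PAL mutant still binds.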